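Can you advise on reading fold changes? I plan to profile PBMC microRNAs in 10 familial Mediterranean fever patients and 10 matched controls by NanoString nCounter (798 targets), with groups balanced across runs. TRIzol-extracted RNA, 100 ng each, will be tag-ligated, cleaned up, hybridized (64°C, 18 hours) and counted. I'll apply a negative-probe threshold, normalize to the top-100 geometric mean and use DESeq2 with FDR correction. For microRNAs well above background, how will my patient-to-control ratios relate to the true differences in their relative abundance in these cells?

We can write each count as the microRNA's abundance, multiplied by an efficiency for that sequence, multiplied by a factor for that sample's lane, plus background. Well above background, the last term hardly matters.

Could tagging and hybridization create a difference? Their efficiencies vary considerably between sequences, so counts are a poor way to compare one microRNA with another. But we're comparing the same microRNA, with the same tag and probe, between people, and its efficiency cancels in the ratio. To manufacture a twofold change, it would have to differ twofold systematically between patients and controls. With identical extraction, equal input and groups balanced across runs, we have no good reason to expect that. There is also no amplification step to magnify small differences.

Next we remove the lane factor using the top-100 geometric mean. This would mislead us if much of that reference set moved in one direction. For scale, five of the hundred doubling would shift the mean by only about 3.5%, which barely touches a twofold result. A uniform change in all microRNAs would be invisible, but our question concerns relative abundance. DESeq2 should receive raw counts with that normalization supplied as size factors, so that we scale only once.

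For well-detected microRNAs, we should therefore expect the patient-to-control ratios to track the true relative differences in both direction and approximate size. A true doubling should read as about twofold, or a log2 fold change near 1, within the sampling uncertainty of ten people per group. Compression toward no change mainly affects targets near background, or noisy estimates if we apply fold-change shrinkage. We can report the ratios, with their confidence intervals, as differences in relative microRNA abundance in the PBMC population as a whole.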